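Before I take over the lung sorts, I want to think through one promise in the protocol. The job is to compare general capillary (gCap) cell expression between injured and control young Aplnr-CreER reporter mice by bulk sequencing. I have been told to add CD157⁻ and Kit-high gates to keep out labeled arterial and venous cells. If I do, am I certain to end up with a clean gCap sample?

No. Those gates are the first thing to try, and their performance still needs validating. What I can count on is the labeling: this driver marks mostly gCap cells, with about 4% of labeled cells in lung sections lying in veins and arteries. That tissue figure doesn't tell me the purity of my tube.

Capillary markers won't tell me either, because labeled venous cells carry Gpihbp1 and Npr3. I'll compare pilot sorts with and without the gates, looking for depletion of arterial markers and of Bst1, Slc6a2 and Amigo2 together. I also need yields from both groups. A Kit-high gate may discard activated gCap cells, which are the very cells I want.

To learn where a change arises, I'll locate it in age- and treatment-matched reporter sections, recognizing veins and arteries by anatomy plus Slc6a2 and αSMA.

So I'll reserve tissue for sections and describe the plain CD31⁺ GFP⁺ sort as gCap-enriched Aplnr-lineage endothelium. I'll book the pilot now and adopt only gates that lower carryover while retaining the injured capillary cells.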